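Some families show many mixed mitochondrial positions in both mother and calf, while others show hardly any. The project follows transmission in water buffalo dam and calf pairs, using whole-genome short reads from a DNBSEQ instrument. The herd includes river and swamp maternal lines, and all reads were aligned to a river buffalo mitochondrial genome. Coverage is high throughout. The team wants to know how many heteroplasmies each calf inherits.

Suspect the reference if the high counts fall in swamp families. Aligning across deep lineages can create false heteroplasmy that survives strict mapping filters and a 15% cutoff. Pairing offers no protection, because dam and calf share the mismatch, making artifacts look inherited.

To fix this, keep all families, identify their lineages from a coding-region tree, and realign each to a complete reference from its own lineage before scoring transmission.

Evidence across platforms is thin, so try both references on everyone. Each lineage scoring worse on the other's reference indicates bias.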